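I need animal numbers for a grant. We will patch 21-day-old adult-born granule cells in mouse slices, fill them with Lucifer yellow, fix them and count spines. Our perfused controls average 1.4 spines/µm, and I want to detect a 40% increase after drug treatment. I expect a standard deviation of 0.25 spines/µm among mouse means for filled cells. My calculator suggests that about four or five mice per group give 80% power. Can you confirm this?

Budget for roughly eleven mice per group. Your calculation uses the difference expected after perfusion, but immature granule cells filled in slices can show about 45% lower density, even when brightly labeled. The drop appears roughly proportional across groups, so the percentage increase should survive while the absolute difference nearly halves.

1. Predict filled control density as 1.4 × 0.56, or 0.78 spines/µm, provided the baseline matches in cell age and dendritic layer.
2. Take 40% of that value, giving a target difference of 0.31 spines/µm.
3. For 80% power at a two-sided 5% level, use n ≈ 16 × (SD/difference)². This rounds up to eleven mice per group. Your SD already describes filled cells, so leave it unscaled.
4. Repeat with factors of 0.4 and 0.75, which give about twenty and six mice. The factor rests on little evidence, and your protocol could fall outside this range.
5. Run a pilot with standardized slice timing, filling and fixation. Divide mean filled density by mean perfused density, and recalculate with that factor.

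In the final experiment, test the drug against filled controls only.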